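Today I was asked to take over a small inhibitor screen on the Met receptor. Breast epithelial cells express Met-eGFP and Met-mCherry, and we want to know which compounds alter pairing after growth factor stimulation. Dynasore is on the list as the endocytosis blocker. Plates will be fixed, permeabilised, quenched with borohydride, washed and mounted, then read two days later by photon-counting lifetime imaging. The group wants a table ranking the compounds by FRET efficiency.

Each decay I record will pool photons from eGFP and anything else that glows. Dynasore emits in both my channels, and it can withstand all that processing and spread into the mountant. Its decay is fast enough to drag a 2 ns reading below 1 ns, putting it top of my table without any extra dimers.

Treated donor-only wells would expose this but wouldn't reliably correct it, because the drug's photon share varies with expression and quenching. A two-component fit might simply label the drug as bound donor. So I need to test before screening.

1. I'll prepare wells without cells, with untransfected cells and with donor alone, using each compound or vehicle. All get the full processing, two-day wait and intended imaging settings.
2. I'll look at both channels before masking or background subtraction. Light between cells or a shortened donor-only lifetime is my warning.
3. I'll calculate f, the compound-dependent counts in untransfected cells divided by total counts in expressing cells. Mean lifetime is approximately (1 − f)τcell + fτdrug. By calculation, a 0.7 ns emitter at f = 0.15 fakes 10% FRET in a 2.0 ns donor. I need bias well below the expected effect.
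4. Compounds that pass need no correction. If dynasore fails, I'll substitute dominant-negative dynamin or another tested inhibitor. More washing or fitting a measured background is unproven and must restore the vehicle donor-only lifetime. Drug-dominated wells get listed as unmeasurable.
5. Every row gets donor-only wells, since baselines can vary. Within rows, E = 1 − τDA/τD, from lifetimes with and without acceptor.
6. With polarised donor excitation, I'll measure acceptor anisotropy, r = (Ipar − G·Iperp)/(Ipar + 2G·Iperp), where G balances detection of the parallel and perpendicular intensities. FRET lowers r, while immobilised dye can raise it. I'll use only the direction.
7. I'll look for ligand-induced vesicles to check that Met uptake really stops.

Evidence on dynasore interference is narrow, so my own blanks must establish its size at our dose.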